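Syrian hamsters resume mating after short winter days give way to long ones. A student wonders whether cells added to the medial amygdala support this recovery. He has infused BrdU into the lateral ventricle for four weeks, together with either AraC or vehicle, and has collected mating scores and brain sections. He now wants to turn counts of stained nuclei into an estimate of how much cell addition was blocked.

Start with what produces a stained nucleus. Let N be the number of surviving new cells without treatment, p the fraction labeled, and k the fraction removed by AraC. Vehicle counts average Np, and treated counts average Np(1 − k).

Both p and k depend on drug exposure where the progenitors divide. In rats, ventricular infusion appears to leave both near zero for the medial amygdala. This rests on qualitative observations and needs checking in hamsters. If p is tiny, counts are sparse whatever N is, and their ratio is unusable.

The student must therefore raise p by injecting BrdU intraperitoneally each day in both groups of a new cohort, omitting it from the pumps. Counts remain relative, but equal labeling lets Np cancel:

k = 1 − (mean AraC count ÷ mean vehicle count).

Raising p does nothing to raise k. He must measure k in the amygdala and, to interpret a zero, in a periventricular region too. Two clearly positive values let him proceed. Two zeros point to delivery or dose. Periventricular suppression alone means he should validate local infusion or switch targets before interpreting mating scores.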